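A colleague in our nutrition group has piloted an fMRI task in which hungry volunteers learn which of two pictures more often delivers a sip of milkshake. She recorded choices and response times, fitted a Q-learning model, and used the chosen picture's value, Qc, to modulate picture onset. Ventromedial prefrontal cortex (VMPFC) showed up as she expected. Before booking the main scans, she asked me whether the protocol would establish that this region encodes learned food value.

When the chosen picture is worth more, people are usually surer that they chose well, and VMPFC activity follows that confidence too. Her Qc regressor can therefore take credit for something she never measured. Accuracy and response times cannot fill the gap, because confidence can shift while performance stays level.

I recommended one main change. After every choice, before any milkshake arrives, volunteers should rate the probability that they picked the better picture, from 50% to 100%. She should then put Qc and the rating on the same picture-onset regressor in one general linear model. Both need z-scoring within participant and run so that their coefficients are comparable, and serial orthogonalisation must be off so that neither gets first claim on shared variance. Responses, ratings and sips need their own events.

In an independent VMPFC mask, she should test each coefficient against zero and compare them with a paired t-test. She can claim food value coding beyond confidence only if Qc survives. If it fails, a value signal remains possible, especially if the predictors overlap heavily.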